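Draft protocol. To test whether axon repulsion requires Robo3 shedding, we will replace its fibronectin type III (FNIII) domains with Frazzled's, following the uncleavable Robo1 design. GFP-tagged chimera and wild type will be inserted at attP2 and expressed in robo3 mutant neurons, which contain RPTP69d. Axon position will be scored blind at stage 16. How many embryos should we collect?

Comments. Sample size can wait, because several whole domains are being exchanged to remove one activity. Domains often do more than one job, and every resulting defect gets blamed on the intended loss. A double mutation in the scaffold TKS5, for example, makes lipid binding look essential for reaching endosomes because it also disrupts a protein association.

Here the extra casualty is binding to RPTP69d, which raises Robo3 surface levels. In cultured cells the swap eliminates detectable binding and, for unknown reasons, leaves cleavage unchanged. More embryos could simply make you more confident of a false requirement for shedding. No uncleavable Robo3 is validated, so I propose this order.

1. Map the cut using Robo3 tagged at both ends.
2. Make small changes there, sparing the FNIII domains where possible.
3. Require a lower cleaved fraction and less ectodomain in the medium.
4. Inject only candidates that also bind Slit and RPTP69d and still rise at the surface with RPTP69d.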